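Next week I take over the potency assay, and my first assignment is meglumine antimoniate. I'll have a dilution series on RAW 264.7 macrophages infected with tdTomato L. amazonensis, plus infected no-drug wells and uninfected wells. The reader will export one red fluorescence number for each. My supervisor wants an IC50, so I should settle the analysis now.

Normally I'd fit the fluorescence curve, and the weak spot in doing so is that the reader can't distinguish parasite light from background added by a treatment. That matters with galangin, fisetin and morin. At tens of micromolar those flavonol aglycones push the background up until the dose response is gone, red reporter or not. If one of them were on my plate, I'd be staining slides and counting amastigotes.

My drug, though, is meglumine antimoniate. It is an antimonial, and it adds no detectable background in this assay. I can read a fall in signal as a fall in infection, and I have no reason to replace the readout with microscopy.

I'll average the uninfected wells and take that baseline off the others. Then I'll divide each treated value by the no-drug value, subtract the ratio from one, and multiply by 100 to get inhibition. Nonlinear regression against concentration will give the IC50, provided the series gets past half inhibition. I'll run the plate as planned and hand in the fluorescence result.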